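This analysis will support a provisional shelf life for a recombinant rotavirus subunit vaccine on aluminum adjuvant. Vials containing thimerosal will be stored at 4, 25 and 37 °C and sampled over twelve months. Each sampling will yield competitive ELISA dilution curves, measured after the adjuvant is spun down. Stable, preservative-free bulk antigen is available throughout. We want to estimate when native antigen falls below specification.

Conventionally, results are read against bulk standard and divided by day zero, which could overestimate shelf life here. Thimerosal stays in the plated supernatant and can suppress maximum signal and alter slope, perhaps by damaging coating antigen or antibody. Suppression mimics antigen, and normalization need not cancel mismatched shapes.

We will therefore use an unstressed reference of identical composition, including thimerosal. Because refrigerated vials may decay too, we will formulate it from bulk each assay day, adding preservative at a fixed interval before testing. Fresh preparation is an untested extension, so we will first require 80–120% dilution recovery and relative standard deviations within 20%.

The reference will be fitted to signal = bottom + (top − bottom)/(1 + (x/EC50)^slope), with x denoting nominal concentration. All stored samples, including refrigerated ones, will be diluted alongside it, inherit its plateaus and slope, and be checked for fit. We will trend 100 × reference EC50/sample EC50 against time to locate the specification crossing.

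Matching masks immediate preservative damage, so we will also run a separately referenced preservative-free arm and antigen-free placebos.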